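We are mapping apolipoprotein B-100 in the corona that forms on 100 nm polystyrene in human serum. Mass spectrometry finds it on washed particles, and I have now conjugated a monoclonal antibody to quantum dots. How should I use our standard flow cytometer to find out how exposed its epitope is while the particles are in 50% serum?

Run about 10¹² particles/mL throughout, so that each event sums many otherwise undetectable particles. Titrate probe in buffer and in 50% serum depleted of apolipoprotein B-100, then compare unwashed, background-subtracted plateaus.

Buffer alone exaggerates exposure. Even after depletion, plan for serum to remove 80–95% of the signal, although evidence across targets is limited.

To interpret your drop, wash serum-exposed particles before labelling in buffer, and separately transfer labelled, washed particles into serum. Full signal in both excludes protein loss and optical interference, leaving hindered binding. Assay leftover free target to exclude competition.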